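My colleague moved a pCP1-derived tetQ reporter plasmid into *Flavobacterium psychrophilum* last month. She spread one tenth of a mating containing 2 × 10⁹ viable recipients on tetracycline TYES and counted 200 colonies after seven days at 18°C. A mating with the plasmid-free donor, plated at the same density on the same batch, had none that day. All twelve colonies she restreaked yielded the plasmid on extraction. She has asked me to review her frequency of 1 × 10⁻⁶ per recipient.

Her figure stands. A week-old tetracycline plate can mislead in this species when the drug fails to hold back recipients that never received a plasmid. Those cells can form hundreds of colonies by day six or seven, which looks just like a productive mating. When that happens, however, they also grow after a mating with a donor that has no plasmid to give.

Her plasmid-free mating was blank at the same density, on the same agar and on the same day. Tetracycline was therefore selecting properly under her conditions, and the extractions agree.

The ordinary calculation applies. Multiply the colonies by the fraction confirmed, then divide by the product of the fraction plated and the total viable recipients. This gives (200 × 1) / (0.1 × 2 × 10⁹), or 1 × 10⁻⁶ transconjugants per recipient.

She has no reason to rebuild the vector with a gentamicin marker. She should record the value as the result of one mating, freeze the confirmed clones and begin her reporter measurements.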